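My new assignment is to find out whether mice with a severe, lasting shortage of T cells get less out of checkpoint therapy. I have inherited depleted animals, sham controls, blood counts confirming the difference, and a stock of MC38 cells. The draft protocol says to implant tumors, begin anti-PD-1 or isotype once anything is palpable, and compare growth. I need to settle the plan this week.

Before committing the cohort, I must pilot antibody versus isotype in both hosts at several tumor sizes, including 100–200 mm³. Leftover T cells can handle barely palpable tumors, so the draft could miss a real defect. Reports on bigger tumors conflict, which means checking ours. If some size distinguishes the hosts, I will use it. If advanced tumors resist even in shams, I will try chemoradiotherapy beforehand in all arms, looking for antibody benefit confined to shams. That fallback has thin support and needs its own pilot.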